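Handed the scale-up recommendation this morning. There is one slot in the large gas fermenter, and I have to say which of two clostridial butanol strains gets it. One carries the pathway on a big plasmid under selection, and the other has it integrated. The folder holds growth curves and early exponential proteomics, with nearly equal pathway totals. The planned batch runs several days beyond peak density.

The easy move is to call this a tie, but those samples say little about the later days of the batch. By stationary phase the strains could be far apart, since antibiotic does not guarantee that plasmid expression lasts. I shouldn't dismiss late changes as noise when they may determine the better producer.

Before committing the slot, I'll request matched triplicates, harvested as each strain reaches its plateau with gas still flowing, and compare pathway totals there. Enzyme abundance is an uncertain predictor, so final titers from those cultures get the last word.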